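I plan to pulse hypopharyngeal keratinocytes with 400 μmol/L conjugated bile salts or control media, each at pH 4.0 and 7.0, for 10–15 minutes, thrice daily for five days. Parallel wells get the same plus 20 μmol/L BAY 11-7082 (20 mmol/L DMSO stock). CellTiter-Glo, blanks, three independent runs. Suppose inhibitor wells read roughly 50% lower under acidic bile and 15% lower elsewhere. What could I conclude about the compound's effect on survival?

If my conclusion proved wrong despite clean controls, what would I have missed? My first suspect is DMSO, which accompanies the inhibitor. But a thousandfold dilution gives 0.1%, a level keratinocytes generally tolerate continuously, and these are brief pulses. It would have to remove about 40% of the remaining signal specifically under acidic bile to explain the extra loss. That is implausible, although matching the solvent is easy and would firm up the small 15% effect.

Next I'd suspect the readout, since CellTiter-Glo measures ATP and blanks can't distinguish fewer cells from less ATP per cell. Residual acid or compound should hardly affect luciferase after the return to normal medium. A transient ATP dip could contribute if I read immediately after a pulse, but after five days, a halving more likely reflects fewer viable cells, through death, detachment or slower growth.

The likeliest mistake would be overinterpreting the mechanism. BAY 11-7082 reacts with thiols and has targets beyond NF-κB signalling at 20 μmol/L. General toxicity could explain the 15% loss, and off-target stress could also sensitize cells to acidic bile. That limits the explanation while leaving the compound's effect intact.

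I would conclude that BAY 11-7082 preferentially reduces the viability of keratinocytes exposed to acidic bile, roughly halving it relative to matched wells without inhibitor, with only a modest effect elsewhere. This is consistent with those cells relying on NF-κB for survival, but establishing that would need an independent perturbation such as RELA knockdown, and claiming killing specifically would need a death marker.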